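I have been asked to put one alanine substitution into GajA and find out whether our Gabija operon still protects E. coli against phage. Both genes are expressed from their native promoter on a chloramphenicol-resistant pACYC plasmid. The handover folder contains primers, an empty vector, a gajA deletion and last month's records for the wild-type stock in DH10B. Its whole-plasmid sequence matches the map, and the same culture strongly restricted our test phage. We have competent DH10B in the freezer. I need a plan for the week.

The usual approach is to assemble the plasmid and recover it in a cloning strain, and its flaw is that some hosts may not tolerate a complete, active defence system. The colonies that grow can then carry broken operons, which make a harmless substitution look disabling. That is a concern when nobody knows whether the strain can maintain the working system.

Here I do know. Our wild-type stock lives in DH10B, has the correct sequence there and restricts phage there. I have no reason to compare hosts, so I will use DH10B as usual.

1. I will make the substitution in a small plasmid carrying only gajA and confirm it by sequencing.
2. I will amplify the edited gene, then amplify the remainder of the operon plasmid as two overlapping pieces.
3. I will gel-purify the three products and join them by Gibson assembly.
4. I will transform DH10B, let the cells recover and plate them on 25 µg/mL chloramphenicol.
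5. I will send several clones for whole-plasmid sequencing, since PCR can introduce errors anywhere, and freeze a correct one.
6. I will titre the phage on the mutant, the wild type, the empty vector and the gajA deletion, all in DH10B, using at least three independent cultures of each.

For each construct, fold protection is the titre on the empty-vector strain divided by the titre on that construct. If the mutant resembles the wild type, the side chain is dispensable under these conditions. If it resembles the deletion, the substitution disables GajA.

The primers and cells are already here, so I can set up the mutagenesis this afternoon.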